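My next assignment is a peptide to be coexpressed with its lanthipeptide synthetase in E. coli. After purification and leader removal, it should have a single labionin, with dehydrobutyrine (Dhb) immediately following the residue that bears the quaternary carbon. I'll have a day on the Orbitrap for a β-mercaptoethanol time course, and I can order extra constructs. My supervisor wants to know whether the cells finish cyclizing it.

What would a perfect sample look like? My first thought is that it would ignore the thiol, since labionin uses up both dehydroalanines and Dhb is supposed to be sluggish. But in at least one scaffold, Dhb in this very position reacts under mild conditions, about a third within an hour and most by five. I have to check whether mine does too. If so, equating adduct with open peptide would make a good preparation look worse the longer I incubated it.

I'll still run the time course, with 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris-HCl, pH 8.0, at 37 °C, reading +78.01 Da at one and five hours.

The real answer must come from material I set aside beforehand. One aliquot gets iodoacetamide, because free cysteine will show up as +57.02 Da. Another goes to MS/MS, where closed rings should suppress fragmentation within them. I also need to exclude lanthionine plus dehydroalanine, which matches labionin in mass and has no free cysteine either. That means hydrolysis, derivatization and LC-MS.

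Which constructs are worth ordering? Removing the threonine is tempting, but in the known scaffold alanine or serine there yields lanthionine instead of labionin, so I'll skip that. I'll order the version with alanine in place of the ring-forming serines and cysteine, confirm that its threonine is dehydrated, and treat it alongside.

I mustn't overread that control. In the known case, linear Dhb stays unreacted for the full five hours even though the ring's Dhb reacts. The analogue also has no dehydroalanine, so an adduct on only my main sample would leave both readings open.

I'll report the peptide as cyclized if it lacks free cysteine, resists fragmentation within the rings and yields labionin rather than lanthionine, whatever the time course shows.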